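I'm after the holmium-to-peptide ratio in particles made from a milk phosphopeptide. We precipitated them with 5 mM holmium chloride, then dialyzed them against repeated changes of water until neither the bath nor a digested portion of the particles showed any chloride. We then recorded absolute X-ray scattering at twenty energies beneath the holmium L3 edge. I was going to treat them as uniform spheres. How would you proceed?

Go ahead with uniform spheres. A separate salt component is needed when particles sit in excess lanthanide chloride and may retain unbound metal, which the fit would attribute to peptide. Your dialysis left no chloride even within the particles, so there is no holmium chloride to account for.

Model hydrated peptide·Hoₓ with a realistic density, setting the metal concentration inside each sphere to x times the peptide's. Refine against the nonresonant, cross and resonant profiles at once, and quote x as the holmium that remains bound after dialysis.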